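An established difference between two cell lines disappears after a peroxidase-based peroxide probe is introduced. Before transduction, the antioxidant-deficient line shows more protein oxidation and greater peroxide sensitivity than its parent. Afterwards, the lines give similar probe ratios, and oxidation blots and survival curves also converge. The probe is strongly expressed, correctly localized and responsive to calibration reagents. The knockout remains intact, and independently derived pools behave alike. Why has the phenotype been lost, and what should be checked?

The probe is most likely replacing the missing antioxidant activity. Peroxidase-based sensors consume peroxide and are recycled by cellular reducing systems, so strong expression adds a scavenging pathway. That can matter little to the parent while rescuing the deficient line. Convergence of the blots and survival curves shows that the biology has changed, and successful calibration only shows that the probe responds.

First check which line moved, by comparing both with their untransduced counterparts at matched passage. Rescue predicts that the knockout has improved. If the parent has worsened, suspect expression burden or a drain on reducing equivalents, and lower expression. The other possibility is that transduction and selection reproducibly favour adapted cells, which calls for early passage stocks and gentler selection. Independent pools make an insertion effect unlikely.

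The decisive experiment compares empty vector, active probe and a probe lacking its peroxidatic cysteine in both lines, with the two probes matched for expression and localization. Use oxidation blots and a peroxide dose response as readouts. If only the active probe erases the difference, its catalysis is responsible. If all constructs do, blame the procedure and check glutathione, catalase and NRF2 targets for compensation.

While making those constructs, sort the existing pools into low, medium and high expressers. The phenotype should return as expression falls, unless even the lowest level is enough to rescue. Measuring peroxide clearance from the medium can support this, although catalase may mask a local effect. Keep cell number and medium volume identical and omit pyruvate, since dose per cell matters and pyruvate destroys peroxide.

For future measurements, use a weak or inducible promoter at the lowest usable signal, and confirm that the difference between the lines matches that in empty vector or untransduced cells. Uninduced cells cannot replace this control, because promoters leak and a little enzyme may still affect the knockout. Test them alongside and blot for the probe. A HyPer family sensor such as HyPer7 is an alternative, but it also consumes some peroxide and needs the same validation. If no expression level is harmless, use untransduced cells and follow endogenous peroxiredoxin dimers on nonreducing blots, blocking thiols with N-ethylmaleimide before lysis.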